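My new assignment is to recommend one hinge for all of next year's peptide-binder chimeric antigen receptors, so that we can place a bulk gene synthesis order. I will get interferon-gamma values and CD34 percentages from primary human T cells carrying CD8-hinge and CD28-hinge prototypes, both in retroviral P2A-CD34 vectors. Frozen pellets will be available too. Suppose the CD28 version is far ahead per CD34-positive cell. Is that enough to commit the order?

The whole order would rest on that denominator, and CD34 only tells me which cells were transduced. In this very system, one CD8-hinge CAR is poorly expressed with P2A-CD34 attached, even with most cells marked. Without the cassette it is expressed and works. I could end up excluding a usable hinge from a year's constructs.

I don't know whether our prototype shares that problem, but the pellets can tell me. I'll request five million cells from each exact construct, at similar CD34 frequencies, plus untransduced cells. I'll run equal protein on one western blot, probe with 0.2 µg/mL anti-CD3ζ and control loading with GAPDH. The CARs should appear above the endogenous chain. A good CD28-hinge band won't excuse me from reading the other lane.

With comparable CAR per marked cell, I can use the normalized results in my recommendation. With little CD8-hinge protein, I need a fresh comparison of both prototypes without the cassette, so that format doesn't confound it. I'm holding the order until I have seen both receptors expressed.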